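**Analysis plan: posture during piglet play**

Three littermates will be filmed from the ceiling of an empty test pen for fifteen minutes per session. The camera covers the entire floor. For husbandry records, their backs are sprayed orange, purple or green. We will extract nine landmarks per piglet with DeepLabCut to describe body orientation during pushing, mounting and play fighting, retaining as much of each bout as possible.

The spray colors matter here: three permanently visible piglets can each be recognized within a single frame. We will therefore train single-animal DeepLabCut on 27 individually named parts, such as `orange_snout` and `purple_snout`, annotating every piglet in contact-rich frames. This predicts each part directly. Multi-animal mode would lose points when assembling piled bodies, and enlarging its training set offers little relief.

As this approach rests mostly on mouse data, we will pilot both modes on held-out play bouts and keep whichever recovers more of the hand-labeled points with correct position, landmark and identity.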